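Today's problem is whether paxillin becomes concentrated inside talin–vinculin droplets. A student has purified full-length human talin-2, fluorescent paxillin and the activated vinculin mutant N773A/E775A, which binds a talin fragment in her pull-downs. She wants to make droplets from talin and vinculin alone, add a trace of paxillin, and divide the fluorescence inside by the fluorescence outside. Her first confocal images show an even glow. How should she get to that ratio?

Vinculin's head grips its tail at two contacts, and either one keeps it too closed to condense autoinhibited talin-2. N773A/E775A weakens only one. Binding a talin fragment is an easier task than linking closed talin into a network, so her pull-down is no guarantee. The even glow says nothing about paxillin's preference, because she probably has no droplets for it to enter.

First, and above all, she should add the tail substitutions K944Q, R945Q and K1061Q to her full-length N773A/E775A construct. These five changes suffice, though a smaller set might also work. Bacterial expression with a C-terminal SNAP–His tag gives her protein she can label. The talin-binding D1 fragment is no shortcut, probably because it cannot connect talin dimers.

Second, she premixes this vinculin with talin-2 that retains its dimerisation domain. She dilutes the mixture into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Condensation is sensitive to salt, so she counts what the stocks contribute.

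Third, she tries equimolar mixtures from 1 to 6 µM, images after an hour at room temperature, and chooses a concentration from total droplet volume. She should look for spheres that fuse and recover after bleaching.

Fourth, she runs controls. Wild-type vinculin should fail, as should the fivefold mutant with A50I added to block talin binding. Deleting talin's dimerisation domain should strongly suppress droplets.

Only then does she add paxillin and divide the background-subtracted intensity inside by that outside, using droplets of equal age because they mature. The need to break both contacts is known from low-salt, crowded mixtures in vitro, so if paxillin requires another buffer, she must repeat the controls there.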